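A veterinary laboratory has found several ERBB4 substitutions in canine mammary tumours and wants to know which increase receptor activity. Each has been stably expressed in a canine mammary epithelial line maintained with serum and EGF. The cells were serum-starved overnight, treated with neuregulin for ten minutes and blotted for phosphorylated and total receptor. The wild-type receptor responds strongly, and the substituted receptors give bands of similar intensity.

These blots leave the substitutions undetermined. An activating receptor can match wild type during a brief ligand pulse yet exceed it after days of growth factor withdrawal. Phosphorylation should therefore be measured under the prolonged deprivation used to test growth.

The procedure for human MCF10A cells provides a starting point. Seed early-passage variant, wild-type and vector lines sparsely. The next day, wash and change to medium lacking EGF but retaining 10% serum and other supplements. Maintain each line with and without 50 ng/mL neuregulin-1β, feeding identically, and lyse after eight days. Divide phospho-ERBB4 by total ERBB4, then by the wild-type ratio in the same medium. Report total receptor as well.

This timing rests on limited evidence and may not suit canine cells. Choose their harvest day from a deprivation time course comparing a known activator, such as human S303F, with its wild type. Include that pair in every run, because negatives mean nothing unless the two separate.

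Reproducibly higher phosphorylation, ideally with increased growth, identifies an activating variant. Remaining negatives need a second cell model.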